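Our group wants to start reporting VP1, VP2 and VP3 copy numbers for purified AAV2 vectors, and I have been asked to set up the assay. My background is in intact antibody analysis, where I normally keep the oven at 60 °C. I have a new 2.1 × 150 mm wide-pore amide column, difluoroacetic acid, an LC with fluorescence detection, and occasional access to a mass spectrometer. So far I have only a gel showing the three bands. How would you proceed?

Your most important change is to turn the oven down to 25 °C. This column works by HILIC, where retention weakens with heat. At 60 °C, enough VP1 can be counted under VP2 to make their ratio look about half as large and flip their order of abundance. You would still see three peaks with excellent repeatability.

Prepare water and acetonitrile with 0.1% difluoroacetic acid in each. After loading at 85% acetonitrile, try a 21-minute gradient from 64.5% to 58.5% at 0.1 mL/min, recording intrinsic fluorescence long enough to catch the later elution. VP3 should arrive first, followed by VP1 and VP2. Give any small peak between VP3 and VP1 its own integration window, as it probably holds modified VP3.

Next, inject one sample at 25, 45 and 60 °C. Support for 25 °C is limited and does not cover colder settings, so verify it on your column. Keep the temperature that best resolves VP1 from VP2 with acceptable recovery and carryover. If one grows at the other's expense while their total holds, you are seeing overlap.

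Convert areas using copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is area and W is the number of tryptophans. This approximate correction trims AAV2's VP1:VP2 ratio by about a fifth, but it cannot fix poor separation.

Use your spectrometer time for a cross-check. Deconvolute the intact spectra, add the extracted ion areas for each protein's proteoforms, and scale to 60. This distinguishes coeluting proteins, although its ratios can drift with temperature too, and neither detector gives absolute composition.

Whenever the pair stays unresolved and you lack that check, report VP1 plus VP2. Never accept a VP2 excess from a hot run without repeating it cool. Revisit the temperature if you change serotype or column, and do not carry it over to reversed-phase work.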